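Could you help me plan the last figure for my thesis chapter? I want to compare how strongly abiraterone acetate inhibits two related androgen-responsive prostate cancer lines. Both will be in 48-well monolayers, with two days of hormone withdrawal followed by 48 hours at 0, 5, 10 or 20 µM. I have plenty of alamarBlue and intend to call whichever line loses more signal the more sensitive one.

Add sister wells for DNA quantification at each dose, and rank the lines on those. Your alamarBlue signal is likely to go up, especially at the top two concentrations, while DNA and ATP barely move or edge down. The drug seems to boost dye reduction per cell, so a fluorescence ranking could simply compare that boost.

First find each line's linear range, trying 3% reagent for two hours. Give each line complete-serum and stripped-serum vehicles, using the latter as its baseline. Include matched ATP wells, check cell appearance, and run cell-free drug blanks, bearing in mind that clean blanks cannot exclude this cellular effect.

Express background-corrected values relative to baseline, then divide relative fluorescence by relative DNA to obtain R. The overcount is 100 × (R − 1) percent. Work it out separately for each line over independent repeats, as the effect has been examined in very few lines. If DNA hardly changes in either, report that this exposure does not distinguish their sensitivity.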